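A transcript studded with fluorescent beacons appears as a bright dot in a living cell. At higher doses, those beacons can also raise the amount of transcript and its protein, probably by slowing RNA decay. Some cell lines respond and others don't. A harmless-looking label can thus shift a measurement unequally between groups.

Consider a worked case.

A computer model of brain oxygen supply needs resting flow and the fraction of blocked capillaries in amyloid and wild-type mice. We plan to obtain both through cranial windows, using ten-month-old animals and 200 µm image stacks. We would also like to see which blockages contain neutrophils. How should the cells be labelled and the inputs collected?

These inputs must describe undisturbed animals, yet one aim requires a probe on the cells responsible. Probes can act on their targets, most visibly where there is something to change. The customary label, anti-Ly6G, stands in the beacon's place, and the stall-prone amyloid mouse is the responsive line. Labelled animals could give too few blockages, making the model underestimate oxygen shortage.

At only 0.1 mg/kg, which leaves neutrophils circulating, anti-Ly6G can raise cerebral flow in amyloid mice and not in wild-types, probably by reducing adhesion. Collect both inputs with plasma dye alone, scoring blockages as motionless shadows. Only then inject antibody to identify cells, remembering that some may have left. The effect is not found consistently across laboratories, so track the same regions through the session in both genotypes, with isotype controls to distinguish it from drift.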